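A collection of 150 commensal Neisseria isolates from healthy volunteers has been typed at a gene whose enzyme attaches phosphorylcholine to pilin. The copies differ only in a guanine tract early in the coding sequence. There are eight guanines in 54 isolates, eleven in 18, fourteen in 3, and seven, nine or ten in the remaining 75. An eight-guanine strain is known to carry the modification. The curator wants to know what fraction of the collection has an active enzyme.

Most people would first count all the in-frame alleles, obtaining (54 + 18 + 3)/150, or 50%. Following the tract from DNA to protein shows why that is only the upper limit.

Replication slippage changes a proven active length r into a length n. Let d = n − r, with r = 8 here. Because ribosomes read triplets, three cases follow.

1. When d is zero, the protein matches the working enzyme. Predict ON, giving A = 54.
2. When d is not divisible by three, the downstream codons are read in the wrong frame. Predict OFF for these 75 isolates. A very late frameshift might spare the enzyme, but this tract is early.
3. When d is a nonzero multiple of three, the downstream sequence survives, but the protein gains or loses residues. Even one more glycine in a glycine run can abolish activity. Record "in frame" in one column and "unresolved" in another, giving U = 21. Leave these values missing in any binary function column.

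Anywhere from none to all of the third group may work. With N isolates, the predicted active fraction therefore lies between A/N and (A + U)/N. Report 36% to 50%.

To narrow the range, assay several independent eleven-base isolates and all three fourteen-base isolates beside active and frameshifted controls. Retype the assayed cultures, since the tract can slip again. Confirm that pilin is present, because its expression can switch independently. Use denatured samples or mass spectrometry, as neighbouring sugars can hide phosphorylcholine from antibodies on intact cells.

Call each length ON if the modification is consistently present and OFF if it is consistently undetectable, then recalculate. Where isolates sharing an allele disagree, examine other pathway genes.

This sensitivity is documented for one enzyme and its mechanism is unknown, so the assays must decide whether your longer alleles work.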